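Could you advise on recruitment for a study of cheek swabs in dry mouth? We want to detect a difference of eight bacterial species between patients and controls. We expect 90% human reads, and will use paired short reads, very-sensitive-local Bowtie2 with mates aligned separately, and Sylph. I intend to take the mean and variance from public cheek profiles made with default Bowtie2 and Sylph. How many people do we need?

Your calculation borrows its scale from data processed differently from yours. That is risky whenever the outcome counts items above a detection limit. Many may sit just above it, so a change in what gets thrown away beforehand can alter the mean, the spread and the size of any group difference.

Your host filter is more aggressive than the one behind those profiles, so your counts may be lower. If a typical count of 60 became 20, eight species would go from a modest difference to an enormous one. You could recruit for an effect that your pipeline would hardly ever show, then wrongly report that dry mouth makes no difference.

A fall of that order, about two-thirds, can occur in nasal metagenomes under very-sensitive-local, unpaired filtering, with little change in overall composition. It probably reflects lost bacterial reads, eliminated false calls or a mixture. Whether cheeks behave the same way needs checking before you fix a number.

Obtain unfiltered reads from a pilot set of real cheek swabs, including both patients and controls. Filter each against T2T-CHM13 with default end-to-end settings and, separately, with your planned settings, keeping only complete pairs. Run Sylph identically and find the fraction of species each sample loses. Then estimate the variance and a plausible group difference under each filter, do the power calculation twice, and recruit to the larger answer so that you can test your conclusion under both.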